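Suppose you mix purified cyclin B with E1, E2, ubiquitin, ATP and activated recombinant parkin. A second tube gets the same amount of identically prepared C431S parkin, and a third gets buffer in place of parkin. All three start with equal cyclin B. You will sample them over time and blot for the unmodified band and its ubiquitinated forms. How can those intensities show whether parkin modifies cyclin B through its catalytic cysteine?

The intensity of a protein band reflects what has been supplied minus what has been removed. The right comparison follows from writing down both terms.

1. In a cell, protein abundance P changes as dP/dt = sM − kP, where M is the mRNA level, s is the translation rate per transcript and k is the removal constant. At steady state, P = sM/k.

2. A stronger band can therefore mean either a larger M or a smaller k. This matters in U87 cells overexpressing parkin, where C431S both restores cyclin B protein and weakens repression of its mRNA. Recovery of the band there cannot be assigned to k alone.

3. Your tubes contain purified proteins, with no transcription or translation. The supply term sM is zero for every construct, so any effect of the mutation on repression drops out.

4. Let U be unmodified cyclin B. It leaves that pool by acquiring ubiquitin, so dU/dt = −v, where v is the rate at which substrate molecules receive their first ubiquitin.

5. Early in the reaction, v is approximately constant. Integrating gives U(t) = U(0) − vt.

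6. Background-subtracted intensity I is proportional to U within the blot's linear range. The fraction modified is thus f(t) = 1 − I(t)/I(0) = vt/U(0). Plot f against time, and multiply the initial slope by the starting cyclin B concentration to obtain v.

7. The buffer tube measures modification that occurs without parkin. Subtract its rate from each of the others. The mutant's relative activity is then [v(C431S) − v(buffer)]/[v(wild type) − v(buffer)].

The ordinary comparison with the catalytic mutant answers the question. If wild type converts cyclin B into ubiquitinated forms while C431S stays at background, conclude that parkin ubiquitinates cyclin B in this reaction and needs cysteine 431 to do so.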